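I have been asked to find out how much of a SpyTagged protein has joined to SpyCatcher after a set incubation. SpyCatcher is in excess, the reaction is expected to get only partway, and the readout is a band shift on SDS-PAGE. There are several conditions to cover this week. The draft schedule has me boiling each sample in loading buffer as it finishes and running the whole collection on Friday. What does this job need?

I need to change that schedule. Both partners will remain in my tubes, and coupling can apparently continue after boiling, perhaps through SpyCatcher refolding. Monday's sample could look best simply because it waited longest, and reboiling won't break the bond. I'll have a gel ready, heat each sample in SDS buffer at 95 °C for five minutes, and run it immediately. The evidence is thin, but I'll trust storage only if a stored aliquot matches a freshly run one, and partners boiled separately, then mixed and stored, give negligible conjugate.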